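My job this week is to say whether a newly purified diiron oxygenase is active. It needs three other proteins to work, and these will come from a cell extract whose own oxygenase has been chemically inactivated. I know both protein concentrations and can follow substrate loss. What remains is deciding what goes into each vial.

My instinct is to load up on enzyme, but that can suppress turnover, probably because the excess ties up the extract's few partner molecules. I'll fix the extract and titrate 0.025, 0.05, 0.1 and 0.2 mg of oxygenase per mg of extract protein, with 0.1 as my best guess. Activity can vanish by 0.25. Those figures come from just one enzyme, so I must see where my own rates stop climbing. If I get no signal, I'll use less oxygenase, or add equimolar ferredoxin and coupling protein, before writing "inactive".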